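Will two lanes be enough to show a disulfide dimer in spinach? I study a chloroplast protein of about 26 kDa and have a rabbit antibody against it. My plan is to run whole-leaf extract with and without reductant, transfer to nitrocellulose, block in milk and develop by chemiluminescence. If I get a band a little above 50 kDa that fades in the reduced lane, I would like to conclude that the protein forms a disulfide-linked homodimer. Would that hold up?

Identify that band before you call it a dimer, starting by laying the antibody image over a total-protein stain of the same membrane. Your predicted dimer falls about where the Rubisco large subunit (RbcL), the dominant leaf protein, runs.

In Arabidopsis leaf extracts probed with an antipeptide antibody to Rubisco activase, leaving out reductant strengthens a signal at RbcL, probably through nonspecific binding. That is known for gelatin-blocked PVDF with fluorescent detection. Your species, antibody and detection differ, so treat it as a risk to check. Fading with reductant cannot support your conclusion alone, since such background would fade too.

Here is what I would do.

1. Make one extract without reductant and divide it. Give one half 2-mercaptoethanol to 2.1 M and the other an equal volume of water.
2. Load them with empty lanes in between, transfer, and image the protein stain before blocking and probing.
3. Align the images. If the band coincides with RbcL, count it as background for now, even if it shows up only in the unreduced lane.
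4. Probe a duplicate with an unrelated rabbit primary and your usual secondary. The same reductant-sensitive band points to background, while a blank leaves the matter open because your own antibody may cross-react uniquely.
5. For a decision, run unreduced knockout extract with RbcL loading matched to wild type. An undiminished band is off-target, a lost band depends on your protein, and a weaker one may be a mixture. If you cannot get a spinach knockout, consider asking the question in a species that has one.
6. Show independently that the band contains your protein. For a homodimer, you must also exclude a different partner of similar size.

If the band sits on RbcL, keep the dimer claim out of your paper until it passes steps 5 and 6.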